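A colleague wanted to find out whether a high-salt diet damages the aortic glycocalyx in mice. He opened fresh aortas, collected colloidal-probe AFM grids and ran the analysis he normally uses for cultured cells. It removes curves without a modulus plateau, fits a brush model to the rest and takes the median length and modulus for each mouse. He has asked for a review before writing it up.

The essential change is to classify the curves before summarizing them. Excised aorta has bare areas, which often stiffen with depth and so fit as short brushes on stiff cells. Including them lowers the median length, raises the modulus and disguises lost coverage as thinning.

Start by restoring the rejected curves, since the plateau filter can remove bare sites. Any further grids should be randomly placed. A 4.5 µm diameter probe, 3 µm spacing and 0.5 nN maximum load are suitable.

Fit F = (16/9)E√R δ^(3/2), with probe radius R and indentation δ, near contact and near maximum load to obtain shallow and deep moduli. From the deep fit and its contact position Z₀, calculate separation h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the sample. Fit every curve to F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 for provisional length L and grafting density N.

Next, fit a two-component Gaussian mixture to log deep modulus and log L across hundreds of curves, keeping the best of many random starts. Assign each curve to its likeliest component. Long, soft sites are covered and retain L, N and the deep modulus. Short, stiff sites are bare and retain only the shallow modulus.

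For each mouse, report covered fraction, covered-site length and both classes' moduli, averaging lengths and moduli logarithmically. Add effective coverage, the covered fraction times the mean NL of covered sites. Salt could reduce coverage without changing length.

Finally, verify the split, which the algorithm makes regardless. Labels should form patches, covered sites should have shallow moduli around 0.1–0.5 kPa, and partial hyaluronidase digestion should move curves into the bare cluster without much shifting the centers. The supporting evidence is small and lacks staining, so define "bare" as having no mechanically detectable brush.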